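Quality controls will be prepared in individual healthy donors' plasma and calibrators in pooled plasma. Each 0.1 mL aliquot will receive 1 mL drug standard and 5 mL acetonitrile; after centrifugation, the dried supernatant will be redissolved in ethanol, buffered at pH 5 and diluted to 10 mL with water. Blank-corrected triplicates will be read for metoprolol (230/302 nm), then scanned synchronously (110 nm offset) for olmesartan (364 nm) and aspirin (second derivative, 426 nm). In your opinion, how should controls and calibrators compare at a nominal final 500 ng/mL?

Controls and calibrators should agree within ordinary assay precision, reading close to 500 ng/mL for all three drugs.

Individual plasmas could differ from the pool in background fluorescence or quenching, but little of that variation should reach the result. Fifty volumes of acetonitrile remove nearly all protein and release bound drug, and the remaining plasma constituents end up diluted 100-fold, leaving little absorption or quenching. Native fluorescence matters most at metoprolol's short wavelengths, but it is additive and is removed by each plasma's blank. Both sets also share the same extraction, solvent and pH, so recovery and fluorescence yield should match. Pooled plasma is a suitable calibration matrix here.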